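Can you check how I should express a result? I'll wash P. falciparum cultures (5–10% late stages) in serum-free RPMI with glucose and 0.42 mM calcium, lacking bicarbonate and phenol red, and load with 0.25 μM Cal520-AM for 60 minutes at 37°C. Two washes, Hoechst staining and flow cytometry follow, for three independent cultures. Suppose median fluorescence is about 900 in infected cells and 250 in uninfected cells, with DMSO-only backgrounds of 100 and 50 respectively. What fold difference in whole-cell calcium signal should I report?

Report a fourfold higher background-corrected whole-cell Cal520 signal in infected cells than in uninfected cells.

Subtract each population's own background before taking the ratio. Infected cells give 900 − 100 = 800, and uninfected cells give 250 − 50 = 200, so the ratio is 800/200 = 4.0. Dividing the raw medians would give 3.6, which understates the difference because background makes up a larger share of the uninfected reading. Both signals are comfortably above their blanks, at nine and five times background, so small errors in the subtraction will barely move the result.

Cal520 is a single-wavelength indicator, so its brightness depends on how much dye is loaded and where it sits, as well as on free calcium. An infected cell's signal also includes the parasite's compartments. This would matter if you were claiming a fourfold rise in calcium concentration or assigning it to the host cytosol, but the whole-cell signal you are reporting needs neither claim.

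Calculate the corrected ratio separately for each of the three cultures, then give the geometric mean with the individual values, treating the culture as the replicate. You could write: "Background-subtracted median whole-cell Cal520 fluorescence was approximately fourfold higher in infected than in uninfected erythrocytes from the same cultures (n = 3)."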